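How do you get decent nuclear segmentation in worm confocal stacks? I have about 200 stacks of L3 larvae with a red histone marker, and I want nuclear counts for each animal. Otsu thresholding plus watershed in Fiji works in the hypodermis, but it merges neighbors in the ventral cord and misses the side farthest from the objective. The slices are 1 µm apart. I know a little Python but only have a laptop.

Try Cellpose on a free Google Colab GPU. It usually handles touching and dim nuclei much better than a global threshold. Your 1 µm spacing may still limit you, because ventral cord nuclei span only two or three slices.

1. Inspect a few stacks in orthogonal views. If you can't distinguish the problem nuclei by eye, software is unlikely to.
2. Crop to one animal, subtract background and correct the dimming with depth. Cap the gain so empty slices don't become amplified noise.
3. Run the Cellpose 3 nuclei model on five stacks with your measured nuclear diameter. Segment in 2D and join slices with stitch_threshold around 0.3, which often suits coarse spacing better than full 3D.
4. If merges persist, correct 10 to 20 slices in the GUI, including cord and deep nuclei, and fine-tune.
5. Compare with hand counts in a few animals not used for training, covering each condition, then batch the rest and save the masks.

To stay on your laptop, try TrackMate's LoG detector in Fiji, starting at a 2 to 3 µm diameter. Counting only needs centers, though large gut nuclei may be counted twice.

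If the far side is unrecoverable, count a consistently defined near-side region, or reimage at 0.3 to 0.5 µm steps with laser power increasing with depth.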